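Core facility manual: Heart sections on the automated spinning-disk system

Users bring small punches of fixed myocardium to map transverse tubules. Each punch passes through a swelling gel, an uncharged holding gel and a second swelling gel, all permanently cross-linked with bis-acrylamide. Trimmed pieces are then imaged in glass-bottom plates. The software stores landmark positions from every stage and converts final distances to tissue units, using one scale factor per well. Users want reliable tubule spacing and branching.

The usual routine is to rinse each gel and cast the next straight into it, but this leaves half-reacted bis on the old network. Its vinyl groups can couple successive gels and cause uneven swelling, which one scale factor cannot correct.

1. Prepare 0.2% ammonium persulfate with 0.2% TEMED in pure water. Exclude monomer, which would grow new chains from the sites you want to inactivate.
2. Immerse the expanded punches for 150 minutes on a slow shaker at 37 °C, allowing radicals to consume the vinyl groups.
3. Exchange into water for 30 minutes at 37 °C, then for another 30 at room temperature, to prevent premature gelation.
4. Complete any labeling, re-expand and set the holding gel, which resists contraction during the last infiltration.
5. Run steps 1 through 3 again, because this gel also contains half-reacted bis. Verify the signal before the final casting and expansion.
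6. Reserve untreated wells of adjacent tissue when validating a recipe, since evidence for this step alone is limited. Compare scale factors, registration errors and tubule continuity.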